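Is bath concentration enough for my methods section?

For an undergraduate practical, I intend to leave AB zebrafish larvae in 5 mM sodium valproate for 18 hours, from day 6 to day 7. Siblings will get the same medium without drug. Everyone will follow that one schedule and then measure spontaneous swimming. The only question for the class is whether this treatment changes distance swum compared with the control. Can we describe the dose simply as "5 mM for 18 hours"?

Yes. You are asking whether one fixed procedure changes behavior, and concentration plus time describes that procedure well enough.

It would be another matter if the class were ranking soaks by how much drug ends up inside. AB larvae of that age in 5 mM valproate contain only a few percent of the bath concentration at 1 hour, and the 18-hour figure is some two-thirds smaller. Not every lab gets the same result, so people making claims about internal exposure should measure both content and behavior at those two times in their own fish.

Your conclusion doesn't depend on that curve or on its cause. A difference from the controls is an effect of the stated treatment, however much valproate remains by morning.

Assign larvae at random, mix the groups across plate positions, and record them together. Report the difference in distance with a confidence interval, along with strain, age, medium and temperature. Write "immersed in 5 mM sodium valproate for 18 hours" and run the practical as designed.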